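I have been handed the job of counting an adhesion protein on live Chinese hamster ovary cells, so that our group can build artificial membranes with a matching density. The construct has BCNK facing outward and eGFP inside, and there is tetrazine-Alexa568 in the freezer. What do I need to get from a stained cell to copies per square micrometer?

I need the fraction that actually gets stained. One IL-4 receptor site on HEK293T cells bogs down around a fifth labeled, and forcing it achieves little. My cells may differ, as labs' results already do, so I'll check 2, 5 and 30 minutes with 1.6 µM on ice.

Fluorescence correlation spectroscopy will give me brightness for eGFP and BCNK-reacted dye, turning membrane signals into molecules. My fraction is dye over eGFP, times 0.8. That calibration reproduces well, though it's untested against calculated yields. I'll divide my dye density by the fraction before anyone builds membranes.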